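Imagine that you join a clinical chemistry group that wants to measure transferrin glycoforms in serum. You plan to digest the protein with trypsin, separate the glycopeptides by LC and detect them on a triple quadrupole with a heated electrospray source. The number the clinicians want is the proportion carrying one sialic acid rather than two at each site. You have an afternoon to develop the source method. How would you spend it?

Spend it establishing that the source leaves the sialic acids attached. Any ion that drops one on its way in takes on the mass of the very form the clinicians want counted.

Your instinct may be to ramp the cone voltage and relax if the ratio holds still. But consider the Lys-C Fc glycopeptide of IgG1 on a Xevo TQ-S. Its fragmentation hardly changes as cone and source offset are tuned for sensitivity. It falls when you lower the desolvation temperature, the gas flow and, less strongly, the capillary voltage. So a flat ramp cannot certify intact ions. For transferrin on your instrument, that behavior is a risk to check.

First, get a direct readout. Find the retention time of the disialylated parent and call its area P. At that same time, integrate the monosialylated signal and call it D. The fragment fraction is F = D/(D + P). Serum contains real monosialylated transferrin, so you must separate that glycopeptide on the column or work with a pure disialylated standard. Look under the parent for other smaller glycoforms as well, because F reports only one loss.

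Next, take a single digest and make nine injections. Three use your current settings. Three use lower cone voltage and offset, with everything else unchanged. For the last three, restore those voltages and lower the temperature, gas flow and capillary voltage.

Now compare. If F is high everywhere, suspect that a native form is coeluting or that your changes were too timid. If all losses were negligible from the start, with heat and gas suited to your flow, keep those settings. If the cone and offset reduce F, lower them, and if they don't, set them for sensitivity. If gentler heat, gas and capillary voltage reduce F, optimize those three together while watching the parent signal. And when both groups help, tune both.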